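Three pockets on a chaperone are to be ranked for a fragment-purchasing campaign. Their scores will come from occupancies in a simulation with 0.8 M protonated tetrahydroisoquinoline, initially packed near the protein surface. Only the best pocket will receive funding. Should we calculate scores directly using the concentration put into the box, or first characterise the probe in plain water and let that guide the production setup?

A pocket's score is ΔG = −RT ln(ρ/ρ₀), with ρ its probe density and ρ₀ the reference density. Below saturation, ρ scales with the free probe available nearby. If uneven mixing multiplies that supply by f, the score shifts by −RT ln f. A threefold difference between pockets contributes about 0.7 kcal/mol at room temperature, enough to reverse a close ranking.

Uneven mixing does occur for protonated isoindoline started around a protein at about 1 M in GAFF2/TIP3P, probably through ring stacking. Your cation's charge is therefore no assurance that f equals one.

Test it in water with counterions, randomly dispersed at 0.8 M, for about 20 ns. Measure ring-centre radial distributions, cluster sizes and ring alignment. Leave a well-mixed probe unchanged. If aggregates endure, first try a neutral Lennard-Jones dummy at the aromatic centre, interacting only with its counterparts (Rmin = 12 Å, ε = 0.0001 kcal/mol). Judge it against the same run without it.

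Take the second option, and fund the pocket that ranks highest in dispersed-start protein runs with an even bulk.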